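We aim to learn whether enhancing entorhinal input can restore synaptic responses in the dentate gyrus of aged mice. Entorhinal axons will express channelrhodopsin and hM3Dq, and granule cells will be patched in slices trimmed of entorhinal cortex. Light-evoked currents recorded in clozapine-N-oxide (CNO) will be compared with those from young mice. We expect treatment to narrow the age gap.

A quick reading of a persistent gap would be that aged synapses resist enhancement, when the treatment might itself be depressing them. CNO can lower currents by about a third at hM3Dq-expressing ventromedial prefrontal terminals in rat basolateral amygdala slices. Laboratories report differing outcomes, so neither direction will be assumed for entorhinal axons.

The first analysis will therefore be within cells. Each recording will supply a stable five-minute baseline and a mean from the last five minutes in 10 μM CNO, giving a percentage change of 100 × (CNO − baseline)/baseline. At each age, we will compare this with the change in interleaved, identically timed slices expressing only channelrhodopsin. If those controls move, vehicle runs will separate rundown from off-target effects.

As a secondary measure, we will divide the second response by the first for pulses 50 ms apart. An increased ratio with a reduced first response will be reported as suggesting less release.

The age comparison will be treated as a test of enhancement only where CNO raises transmission specifically in hM3Dq slices.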